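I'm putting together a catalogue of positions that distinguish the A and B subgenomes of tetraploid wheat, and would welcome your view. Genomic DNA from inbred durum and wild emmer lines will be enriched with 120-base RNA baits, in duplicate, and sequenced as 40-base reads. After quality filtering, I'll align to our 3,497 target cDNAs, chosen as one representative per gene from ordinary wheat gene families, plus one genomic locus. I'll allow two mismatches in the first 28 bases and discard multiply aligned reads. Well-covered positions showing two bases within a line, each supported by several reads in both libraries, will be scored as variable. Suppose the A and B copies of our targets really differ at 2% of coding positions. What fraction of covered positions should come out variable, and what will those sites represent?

Expect roughly 2% in well-covered genes with just one A and one B copy, but a higher fraction in genes with close relatives, which could lift the total above 2%. The sites will be a mixture of true A/B differences and differences between paralogues, so they cannot all be catalogued as subgenome markers.

Inbreeding removes nearly all heterozygosity, and requiring support in both libraries removes most sequencing errors. Two bases therefore usually mean that at least two loci have aligned together, but nothing tells you which loci. Wheat gene families often contain recent duplicates and pseudogenes, and 120-base baits readily capture copies several percent divergent. At 5% divergence, over 80% of 28-base seeds still pass your mismatch limit. Discarding multiply aligned reads helps only when the other copy is in your reference. Otherwise, its reads align uniquely to the representative, reproducibly in both libraries.

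As a rough illustration, if one target in five recruited a paralogue differing at 4% of positions, it would add up to 0.8 percentage points, making over a quarter of your sites paralogous. The actual share depends on your targets. Mapping losses at clustered differences and exon junctions will remove some true sites, so even a total near 2% would not validate the list.

Align against a complete durum or wild emmer assembly, flag targets with extra copies, excess depth or skewed base ratios, and retain sites confirmed between the assembled A and B homoeologues.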